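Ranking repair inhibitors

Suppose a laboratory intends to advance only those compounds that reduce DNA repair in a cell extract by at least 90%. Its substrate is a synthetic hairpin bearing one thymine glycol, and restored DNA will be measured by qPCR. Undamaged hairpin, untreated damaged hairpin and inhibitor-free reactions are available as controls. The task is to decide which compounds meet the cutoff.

With conventional flanking primers, unrepaired DNA amplifies enough to make complete inhibition look partial. Instead, design one primer to place A opposite the lesion and terminate one nucleotide further on. In a synthetic hairpin, this suppresses amplification by as much as 50-fold, outperforming primers that terminate before or at thymine glycol. Use non-proofreading Taq with touchdown cycling: 10 cycles descending from 64 °C in 0.4 °C steps, then 30 at 60 °C. Subtract the untreated substrate's relative signal from every reaction, and advance compounds that leave at most a tenth of uninhibited repair.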